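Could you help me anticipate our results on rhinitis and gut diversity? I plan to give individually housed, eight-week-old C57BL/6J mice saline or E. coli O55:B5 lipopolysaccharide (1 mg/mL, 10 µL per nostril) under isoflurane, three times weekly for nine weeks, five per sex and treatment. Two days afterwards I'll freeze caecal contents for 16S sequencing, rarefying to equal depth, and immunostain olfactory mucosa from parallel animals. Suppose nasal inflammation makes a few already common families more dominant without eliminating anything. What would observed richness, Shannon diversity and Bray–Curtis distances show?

The three measures respond differently to a change in dominance. Richness counts the taxa detected, Shannon diversity also reflects evenness, and Bray–Curtis distance is driven mainly by shifts among abundant taxa.

One route to a wrong conclusion lies in rarefaction. Equal depth looks like a complete control, but expanding families take reads from everything else, so rare taxa can disappear from the table while remaining in the caecum. If those families rose from 50% to 60%, the others would receive a fifth fewer reads. A taxon averaging ten reads would still almost always be detected, while one averaging a single read would be missed more often. With tens of thousands of reads and flattening rarefaction curves, the loss should be only a few percent, as a rough estimate. A large drop would need extreme dominance or shallow sequencing.

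A second route is attribution, since saline controls and olfactory staining cannot reveal inflammation elsewhere. Each dose contains 20 µg of lipopolysaccharide, enough to cause systemic illness if injected. However, mucosal absorption is limited, any swallowed material is small beside the gut's own load, and repeated exposure tends to blunt systemic responses. Some lung exposure under isoflurane is plausible, but sustained body-wide inflammation is unlikely. Body weights, terminal serum amyloid A and lung histology would support a specifically nasal explanation, although the predicted diversity pattern does not depend on it.

The likeliest result is therefore essentially unchanged or slightly lower observed richness, lower Shannon diversity, and Bray–Curtis distances that are larger between treatments than within them. The Shannon decrease may be modest, and separation will be visible only if the shift exceeds variation among mice, so PERMANOVA should account for sex and be accompanied by a dispersion check. This pattern would indicate redistributed relative abundance, without demonstrating loss of taxa or absolute growth of the dominant families.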